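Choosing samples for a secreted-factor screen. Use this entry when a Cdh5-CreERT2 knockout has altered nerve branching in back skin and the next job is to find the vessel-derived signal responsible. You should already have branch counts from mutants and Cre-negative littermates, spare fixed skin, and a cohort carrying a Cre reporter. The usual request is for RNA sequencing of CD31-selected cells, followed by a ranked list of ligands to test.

1. Establish the responsible cell before screening. The perineurium around nerve bundles expresses VE-cadherin and recombines with this driver. Receptor loss there can alter branching, so there may be no vascular signal to find. Cre-negative littermates cannot settle this.

2. Stain thick sections for CD31 and neurofilament. In single confocal planes, look for reporter-positive, CD31-negative tubes around large axon bundles. Use your own tamoxifen regimen, because labeling may vary with age and dose.

3. Sort on the reporter, because CD31 selection discards perineurium. Check target expression and loss in cells with Krt19, Slc2a1, Itgb4 and Perp but no Pecam1, and in any Schwann or mural cells. If these populations never express the gene, or retain it, proceed with the endothelial screen.

4. Otherwise, separate the candidates genetically, since expression cannot establish cause. Reproducing the defect with Krt19-CreERT supports perineurium, provided hair follicles, also targeted, look and cycle normally. A negative result may reflect sparse deletion.

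5. Commit to vascular ligands once a driver verified to spare perineurium reproduces the defect. Meanwhile, record the requirement as lying in "Cdh5-expressing cells."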